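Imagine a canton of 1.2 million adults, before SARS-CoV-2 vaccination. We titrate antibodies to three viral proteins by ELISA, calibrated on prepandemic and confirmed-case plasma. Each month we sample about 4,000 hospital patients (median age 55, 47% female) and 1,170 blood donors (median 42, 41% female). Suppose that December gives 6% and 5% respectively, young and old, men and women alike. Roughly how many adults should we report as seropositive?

Let's start with what the ELISA sees, which is antibody bound to viral protein. Antibodies to seasonal coronaviruses, or sticky plasma, could also give a signal. If nobody had been infected, we would see the prepandemic false-positive rate. To explain our result, that would need to approach 5%, whereas calibration on those samples and three antigens should hold it to roughly 1% or less. Very recent infections and waning antibodies can hide past exposure, but we are reporting seropositivity.

Next, neither group mirrors the canton in age or sex. That matters only if prevalence varies along those lines, and here it doesn't, so reweighting would barely move our estimate. Patients could still include extra COVID cases, while donors are unusually healthy. Yet these very differently selected groups agree within one percentage point, about the sampling uncertainty, so a large selection bias is unlikely.

We can therefore multiply 1.2 million by 5% and 6%, giving 60,000 and 72,000. We should report roughly 65,000 to 70,000 seropositive adults in December, or about one in eighteen, with a rough uncertainty range of 50,000 to 80,000.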